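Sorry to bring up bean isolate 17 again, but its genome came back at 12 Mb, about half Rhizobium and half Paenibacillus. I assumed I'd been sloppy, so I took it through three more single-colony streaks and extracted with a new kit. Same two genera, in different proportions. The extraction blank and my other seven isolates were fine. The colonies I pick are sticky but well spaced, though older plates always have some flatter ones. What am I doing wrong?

Your technique is probably fine. Most likely, Paenibacillus cells or spores are riding in the Rhizobium slime, so even well-spaced colonies contain both. The flatter colonies may be Paenibacillus emerging, and your clean controls argue against the kit.

Gram stain a sticky colony and a flat one from an old plate. Look for endospores, since Paenibacillus often stains Gram-negative. Then separate the cells before plating:

- Vortex a young colony at maximum speed for five minutes in buffer with sodium deoxycholate, then pellet and wash twice to remove slime. The best concentration is uncertain, so try a dilute series beside a detergent-free control and choose one both types survive. Saline with 0.05% Tween 80 may also work.
- Spread tenfold dilutions on TY, where rhizobia make less gum, and on yeast mannitol agar with Congo red, where they usually stay pale.
- Incubate at 28 °C, pick several colonies of each type under a dissecting microscope, and repeat until each breeds true. Keep the plates for two weeks to catch latecomers.

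Nodule passage won't guarantee purity, since both can share a nodule. Instead, test each separated line on bean seedlings, with uninoculated controls. After four weeks, surface-sterilised nodules should return only the inoculated type. To recover the Paenibacillus, heat a suspension of old growth at 80 °C for ten minutes and plate it.

Before paying for another genome, check for a clean 16S Sanger trace and, ideally, a negative Paenibacillus-specific PCR, since Sanger misses minor partners. Freeze fresh stocks, but keep the mixture, as any earlier plant results could reflect either organism. Your existing reads should also bin into two usable draft genomes.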